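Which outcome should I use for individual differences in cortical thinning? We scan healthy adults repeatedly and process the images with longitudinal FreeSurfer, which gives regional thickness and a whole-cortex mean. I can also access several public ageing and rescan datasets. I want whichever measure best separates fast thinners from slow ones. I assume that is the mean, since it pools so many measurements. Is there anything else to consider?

Your target is variation between people's slopes, and averaging shrinks that along with the error. Both thinning and error are partly shared across regions, and the two reductions roughly cancel. Expect mean thickness to be about as reliable as the median region, or slightly better.

For each candidate, calculate reliability as S/(S + E/T).

S is the variance of individual slopes, in percent per year, after removing nonlinear age trends, sex and scanner effects. Take it from comparable adults with at least four scans over more than four years, because short-term slopes are mostly noise.

E is half the variance of percentage differences between rescans days to weeks apart. Same-session pairs can share errors and flatter the measure.

T is the sum of squared deviations of your scan times from their mean.

Rankings transfer poorly between datasets, so repeat this with several sources for S and E. Look at the absolute values too. Over two years, even a well-ranked thickness measure may be poor, and longer follow-up helps far more than choosing the mean.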